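A hasty reader would take rinsing to make a gene-delivery array cleaner. Each tiny printed island should give one construct to the cells that land there, yet rinsing around seeding can mix constructs, possibly by sweeping vector or loosely attached cells onto neighbouring islands. Material placed correctly need not stay put when liquid arrives.

Exercise.

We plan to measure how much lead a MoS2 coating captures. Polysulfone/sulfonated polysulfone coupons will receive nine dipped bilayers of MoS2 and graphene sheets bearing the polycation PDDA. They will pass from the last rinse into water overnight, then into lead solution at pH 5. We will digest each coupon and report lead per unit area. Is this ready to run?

Solution. The plan assumes that a freshly laid deposit stays in place through later baths. Attraction sufficient to collect a layer can be too weak to retain it, leaving less on the surface than the experimenter believes.

The coating corresponds to the printed islands, and the overnight soak to the rinse. Any film that floats off is missing from the digest, so capture will read low and a good sorbent could be rejected. The array's rinse can be omitted, but these coupons must be immersed to do their job.

The plan therefore needs another step. Never-dried MoS2 coatings can peel from this support in water, so give them 10 minutes at 60 °C after the last rinse and before soaking. This probably improves contact with the support. Stop short of complete drying, which ruins the support's permeability. The evidence for adhesion is visual, so take a spare through both baths and look for brown film or bare patches.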